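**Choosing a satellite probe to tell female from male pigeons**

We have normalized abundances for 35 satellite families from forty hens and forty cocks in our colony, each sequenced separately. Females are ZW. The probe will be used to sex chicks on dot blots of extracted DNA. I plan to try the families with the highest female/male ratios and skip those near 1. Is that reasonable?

Yes, go ahead with that ranking.

Ratios become a poor guide when you are choosing FISH probes from a few sequenced animals. A microscope can resolve a W band among many autosomal sites, or show equal amounts on different arms of Z and W, so unbiased families deserve a place in those experiments.

Your dot blot measures the total amount of a repeat in extracted DNA, which is the same quantity your reads estimate. A family with a ratio near 1 will give similar dots in both sexes wherever its copies lie. There is no reason to reserve probes for it. With forty separate birds per sex, you can also see directly whether a high average comes from a few unusual individuals.

Take the highest ratios, confirm that hens and cocks do not overlap, and favor families abundant enough to detect easily. Load equal amounts of DNA, include a loading control, and set your threshold with adults of known sex before testing the chicks.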